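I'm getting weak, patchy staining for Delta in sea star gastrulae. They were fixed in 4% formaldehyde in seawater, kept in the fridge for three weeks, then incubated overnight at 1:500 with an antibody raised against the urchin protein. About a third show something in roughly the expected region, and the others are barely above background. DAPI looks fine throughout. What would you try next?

I'd fix a fresh batch briefly and titrate the antibody on it. My first suspect is the three weeks of storage, particularly if the embryos sat in fixative, which masks epitopes while leaving DAPI unaffected. Poor recognition of sea star Delta is a close second, followed by uneven penetration.

1. Check the immunogen against your species' Delta sequence. Urchins and sea stars are distant relatives, and a poor match would make me limit this to one more attempt.
2. Fix fresh gastrulae in 4% formaldehyde in seawater for 15 to 30 minutes at room temperature, and a second lot in methanol at −20 °C for 10 to 20 minutes. Wash and start staining that day.
3. Permeabilize the formaldehyde lot in PBS with 0.5% Triton for 20 minutes, then block both in 4% serum for an hour. Keep the embryos loose, since clumps stain unevenly.
4. Try 1:100, 1:250 and 1:500 overnight at 4 °C with gentle rocking. Include old embryos, a secondary-only control and, if possible, freshly fixed urchin blastulae as a positive control.

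If fresh sea stars stain and old ones don't, storage was the problem. If only the urchins stain, blame cross-reactivity. If even those fail, try another secondary and a new aliquot of primary.

Score embryos at matched stages using full z-stacks, because Delta expression is localized and changes quickly, and a small patch on the far side is easily missed. That alone could explain some of your negatives.

Should the old batch be all you have, try retrieval on a subset in 10 mM citrate, pH 6, at about 90 °C for ten minutes, accepting some damage to morphology. If the antibody never becomes convincing, switch to HCR or conventional in situ hybridization for your species' delta. That gives you RNA rather than protein, but also tests whether the region you've been seeing is right.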